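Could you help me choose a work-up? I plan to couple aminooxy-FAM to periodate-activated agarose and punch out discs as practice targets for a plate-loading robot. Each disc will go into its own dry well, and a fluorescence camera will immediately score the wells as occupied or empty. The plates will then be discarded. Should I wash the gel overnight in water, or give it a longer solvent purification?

You are right to ask, because a gel that has been steeped in label can carry plenty of it through a wash without any bond forming. Agarose does so for days to weeks, probably because dye lingers in the polymer network. That spoils spatial pH measurements, where the signal is assumed to be anchored. For those, I'd dissolve the polymer in DMSO, precipitate and soak it in acetone, and confirm that a bleached spot doesn't recover.

Your discs may well contain mostly free dye. However, the camera asks only whether a well holds something fluorescent. Bound and free molecules both glow, both travel with the disc, and neither can diffuse into a separate dry well. The score is the same either way, so use the overnight water wash.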